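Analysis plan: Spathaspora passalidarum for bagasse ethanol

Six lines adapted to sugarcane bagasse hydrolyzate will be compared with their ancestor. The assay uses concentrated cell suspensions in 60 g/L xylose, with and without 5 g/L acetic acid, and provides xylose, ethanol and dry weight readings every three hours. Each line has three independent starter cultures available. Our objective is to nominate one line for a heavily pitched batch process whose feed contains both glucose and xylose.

Xylose depletion curves arise from two things: how soon cells induce the pathway and how fast it then runs. Dense suspensions grow little, so the starter's condition shapes much of the curve. Xylose-grown starters would show induced speed while concealing any improvement in leaving glucose under acid stress, and could therefore put the wrong line first.

Each starter will accordingly be divided between glucose and xylose media, harvested at the same stage with sugar remaining, washed, and assayed at equal density.

The outcome will be xylose consumed per liter, divided by hours elapsed and mean dry weight per liter. All flasks will share a window from inoculation to the last sample before any exhausts its xylose. Early flat readings will be retained.

We will fit line, starter sugar and their interaction at each acid level, and report separate rankings against the ancestor. Whether the order reverses in this species is an open question that these comparisons will address. If it does, the glucose-grown ranking will govern, provided glucose disappears first in our feed. The nominee's volumetric rate will then be checked in bagasse hydrolyzate.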